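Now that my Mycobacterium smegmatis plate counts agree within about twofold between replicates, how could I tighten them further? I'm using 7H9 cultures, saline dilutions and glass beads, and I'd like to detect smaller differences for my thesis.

Twofold agreement is workable for M. smegmatis, but you can probably reach a technical CV of 15 to 20%. Clumping is the best place to start, since cells reaggregate and stick to plastic in plain saline.

- Include 0.05% Tween 80 or tyloxapol in both the 7H9 and the diluent.
- Harvest at a consistent OD600, around 0.5 to 0.8. Vortex with glass beads, let large clumps settle for five to ten minutes, and sample at the same depth. Check dispersal under the microscope, and skip settling if your treatment changes aggregation, as it would bias the counts.
- Transfer at least 100 µL per dilution, mixing and changing tips each time.
- Count triplicate plates with roughly 100 to 250 colonies, adding an intermediate dilution if needed. Counting noise alone is 18% at 30 colonies, but 7% at 200.

To see where effort will pay, make three independent dilution series from one culture and plate each in triplicate. Scatter within a series beyond counting noise points to plating, while extra scatter between series points to clumps or pipetting.

After that, independent cultures will help more than extra plates. Analyze log10 CFU, with controls and treatments run on the same days. With a standard deviation of 0.1 log between cultures, six or seven per group gives about 80% power to detect a 1.5-fold difference.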